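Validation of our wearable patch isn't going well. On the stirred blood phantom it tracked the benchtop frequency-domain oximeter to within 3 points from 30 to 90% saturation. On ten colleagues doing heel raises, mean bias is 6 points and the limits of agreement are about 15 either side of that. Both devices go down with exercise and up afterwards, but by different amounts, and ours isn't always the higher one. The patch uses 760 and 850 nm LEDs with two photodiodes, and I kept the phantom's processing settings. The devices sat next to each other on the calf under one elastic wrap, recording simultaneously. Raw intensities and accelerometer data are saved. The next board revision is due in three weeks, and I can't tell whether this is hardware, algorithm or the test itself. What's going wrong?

My best bet is the algorithm. A uniform phantom's settings ignore individual differences in fat and scattering, so errors can go either way.

- Plot each person's error against fat thickness and the reference's scattering values. If they track, reprocess with individual scattering and a fat correction. Fat can blunt both devices, even when they agree, so also plot each one's fall against thickness, and correct both or neither for fat when comparing them.
- Adjacent sites may really differ. Repeat with positions swapped, then compare sequentially on one spot during cuff occlusion.
- The devices may see each other's light. Switch each off in turn, and separate or interleave them if intensities shift.
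- The patch may rock. If errors follow the accelerometer and vanish when movement stops, mount it separately.

Check crosstalk first, as it takes minutes. Change the board only if these tests implicate it, for example by widening the spacing if thicker fat flattens your response more than the reference's.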